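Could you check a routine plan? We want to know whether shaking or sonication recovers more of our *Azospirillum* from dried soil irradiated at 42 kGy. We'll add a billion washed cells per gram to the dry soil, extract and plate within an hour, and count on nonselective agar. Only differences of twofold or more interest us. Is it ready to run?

You're treating "irradiated" as "empty", and disabling treatments often leave something working. Mouse kidney, for example, keeps a transporter protein for weeks after its gene is deleted. Your soil could likewise retain live *Deinococcus*, even at that dose.

To distort a count, though, those rare survivors must become numerous relative to the inoculant. In a growth experiment, days in moist soil give them that opportunity. You allow under an hour, against a billion added cells per gram. Any survivors will be diluted away on the way to a countable plate, and cannot create or conceal a twofold difference.

Run it as written, count all the colonies, and choose the extraction that recovers more.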